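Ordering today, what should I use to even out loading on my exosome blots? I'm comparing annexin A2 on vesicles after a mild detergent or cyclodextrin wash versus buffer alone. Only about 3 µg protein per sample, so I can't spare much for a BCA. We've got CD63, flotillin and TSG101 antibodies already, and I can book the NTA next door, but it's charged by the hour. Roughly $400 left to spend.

Order a fluorescent total protein membrane stain: Revert 700 if you have a near-infrared imager, or SYPRO Ruby blot stain for UV or blue light. Either should fit your budget, uses no extra sample, and handles 3 µg better than Ponceau. Add low-fluorescence PVDF if you need it.

1. Split one vesicle prep equally before washing, recover each identically, and load the same fraction of each. This lets you skip the BCA, and avoids hiding losses by topping up depleted samples.
2. Stain and image before blocking, then normalize annexin A2 to the whole lane. Run a twofold dilution series of spare input once to check linearity.
3. Probe TSG101 as a cross-check, since it's inside the vesicles and should stay unless they rupture. If the wash strips total protein but TSG101 holds steady, TSG101 is the better denominator. Avoid normalizing to flotillin or CD63, as either wash can disturb them.
4. Save the wash supernatants and TCA-precipitate them. Annexin A2 appearing there without TSG101 supports selective release, whereas both appearing suggests lysis or poor pelleting.

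I'd only book an hour of NTA if TSG101 drops and you need to check particle recovery. Include wash-only blanks, because detergent and cyclodextrin can add counts.

Keep calcium identical across washes, since EDTA or EGTA alone can strip surface annexin A2.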